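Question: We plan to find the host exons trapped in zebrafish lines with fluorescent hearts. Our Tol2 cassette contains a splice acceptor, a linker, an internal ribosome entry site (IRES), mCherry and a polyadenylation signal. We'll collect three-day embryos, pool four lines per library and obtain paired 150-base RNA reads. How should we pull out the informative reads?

Best answer: Whatever search string you choose will be a very narrow detector, applied to molecules that the cell has already processed. If processing alters the recognised patch, an abundant molecule looks absent. On Western blots, for instance, enzymatically removing a protein's sugars can abolish an antibody's signal although the protein remains, possibly because the enzyme also changes an amino acid in the binding site.

For you, the tempting patch is the sequence following the designed acceptor. But a trap can fluoresce well while splicing to a cryptic acceptor just before the reporter, discarding linker and IRES. The evidence comes from one mosquito construct, so in fish this is only a suspicion. If it applies, a linker search would miss trapped genes or return only the minority of messages that spliced as intended.

Let the reads settle it. Search both orientations for the first bases of mCherry's coding sequence, using enough to have no match in the zebrafish genome, and require the mate to match mCherry. Follow each hit upstream until it stops matching the cassette, trim the retained cassette bases, and map the remainder. A real junction should follow an AG in the cassette and coincide with a host splice donor.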